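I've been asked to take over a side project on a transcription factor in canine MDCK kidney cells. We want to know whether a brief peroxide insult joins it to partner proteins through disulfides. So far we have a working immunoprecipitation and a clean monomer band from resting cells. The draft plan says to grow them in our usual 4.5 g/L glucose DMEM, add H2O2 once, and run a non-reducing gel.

I should grow and challenge these cells at 1 g/L glucose, alongside the usual cultures, with untreated controls for both. Abundant glucose can all but erase peroxide-induced p53 complexes in HEK293T cells, perhaps by supporting their reduction, and my factor could be similarly hidden. Buffer during exposure alone doesn't fix that, so I'll switch beforehand, testing one night versus a few days. That evidence is slim and may not extend to dog cells. Only after comparing both media would I call this protein unresponsive.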